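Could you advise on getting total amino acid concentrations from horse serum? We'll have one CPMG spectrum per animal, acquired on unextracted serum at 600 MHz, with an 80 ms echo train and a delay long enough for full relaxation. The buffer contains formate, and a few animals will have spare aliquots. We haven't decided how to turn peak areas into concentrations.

Saturation is the first thing people worry about in quantitative NMR, but your long delay disposes of it.

Think instead about what else disappears when you edit out a background. An experiment that discards slowly tumbling molecules also penalises small ones for the time they spend riding on them. In human plasma, protein binding typically costs up to 30% of a metabolite's CPMG signal. Horse proteins probably take a share too, leaving plain integrals short of the totals.

When exchange is fast, that shortfall shows up as extra linewidth, which gives you a correction. First calculate visible concentrations against an external or electronic reference, avoiding TSP because it binds albumin. Next, fit half-height widths in each serum and in protein-free standards with identical buffer, temperature and apodization. From each amino acid's increase in width, deduct formate's increase, which is due to shimming. With the remainder in Hz, use:

Total ≈ visible × (1 + 0.567 × remainder).

This can't restore a vanished tryptophan peak, and may undercorrect branched-chain amino acids. Before trusting the coefficient in horses, methanol-extract your spare aliquots and look for agreement within roughly 10%.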